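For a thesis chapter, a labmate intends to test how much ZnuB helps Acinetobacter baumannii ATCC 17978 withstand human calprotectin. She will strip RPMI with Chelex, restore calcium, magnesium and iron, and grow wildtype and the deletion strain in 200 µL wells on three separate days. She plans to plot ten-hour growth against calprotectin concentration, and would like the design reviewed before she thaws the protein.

Each point on such a plot reflects two restrictions: what the medium lacks, and what calprotectin withholds by binding manganese and zinc. In her medium, the first restriction is already severe. Both strains grow poorly without any calprotectin, and the deletion strain's extra sensitivity stays hidden, so she could wrongly conclude that ZnuB contributes little. With 25 µM manganese and no added zinc, the difference shows.

I would revise the protocol as follows.

1. Keep the base of Chelex-treated RPMI, with 0.1 mM CaCl₂, 1 mM MgSO₄ and 10 µM FeSO₄.
2. Give each well 160 µL of medium and 40 µL of calprotectin in buffer (20 mM Tris at pH 7.5, 100 mM NaCl, 10 mM β-mercaptoethanol, 3 mM CaCl₂). Stocks of 0–2 mg/mL yield 0–400 µg/mL.
3. Include manganese at a final 25 µM across this series, and omit zinc. This is the change that matters most.
4. Lay out comparison wells containing neither metal, only 25 µM zinc, or both metals.
5. Give overnight cultures one hour at a 1:20 dilution in unsupplemented Chelex-treated RPMI, then inoculate the plate at 1:50.
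6. Study the full curves before expressing each ten-hour value as a fraction of that strain's growth in matching medium without calprotectin.

Laboratories have had mixed results with manganese, so her first day should establish that it works with her stocks. At 100 µg/mL calprotectin, it should open a gap, and zinc should close that gap by protecting both strains. With no calprotectin, it should not reduce the mutant's growth.

The chapter should not treat the gap's size as a pure measure of zinc uptake, since manganese could be either easing a shortage in wildtype or hindering another way for zinc to enter the mutant. She should proceed with the manganese-only series as her main experiment.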